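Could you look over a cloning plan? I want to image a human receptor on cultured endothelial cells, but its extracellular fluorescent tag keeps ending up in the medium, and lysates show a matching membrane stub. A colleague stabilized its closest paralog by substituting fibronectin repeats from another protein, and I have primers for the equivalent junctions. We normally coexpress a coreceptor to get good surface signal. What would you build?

Map your receptor's cleavage site first, by mass spectrometry of the stub's new terminus, then build several small substitutions there. Keep variants that lower stub/(stub + full-length), release less tag, still co-immunoprecipitate ligand and coreceptor, and show the usual coreceptor-dependent gain in surface/total signal.

Copying the junctions could leave you with continued shedding and dimmer cells. Fly Robo3 given Robo1's protective Frazzled repeats is still cut and loses detectable association with RPTP69d, which boosts its surface level. That precedent is narrow, so judge your receptor by these assays.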